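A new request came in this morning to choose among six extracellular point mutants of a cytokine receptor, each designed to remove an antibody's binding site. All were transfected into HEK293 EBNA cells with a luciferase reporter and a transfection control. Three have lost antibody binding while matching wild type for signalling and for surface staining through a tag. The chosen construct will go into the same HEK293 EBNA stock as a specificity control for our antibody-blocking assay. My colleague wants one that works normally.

My first question is where this receptor has to work. A normal result in production cells becomes risky when it is used to predict behaviour in other cells, as in classifying a patient's variant. Such lines can make a defective receptor appear sound, perhaps because they fold it more successfully. For that purpose I would want confirmation in disease-relevant cells and another non-production host.

This construct will be used in the very cells in which it was tested. Any help they give it will also be there in the blocking assay, so the existing measurements answer the question.

I will therefore make the ordinary comparison. I will divide each luciferase reading by its transfection control and calculate (mutant − empty vector)/(wild type − empty vector). Of the three that no longer bind the antibody, I will take the one closest to wild type in activity and surface level across replicates. Then I will record it as working normally in HEK293 EBNA and hand over the plasmid today.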